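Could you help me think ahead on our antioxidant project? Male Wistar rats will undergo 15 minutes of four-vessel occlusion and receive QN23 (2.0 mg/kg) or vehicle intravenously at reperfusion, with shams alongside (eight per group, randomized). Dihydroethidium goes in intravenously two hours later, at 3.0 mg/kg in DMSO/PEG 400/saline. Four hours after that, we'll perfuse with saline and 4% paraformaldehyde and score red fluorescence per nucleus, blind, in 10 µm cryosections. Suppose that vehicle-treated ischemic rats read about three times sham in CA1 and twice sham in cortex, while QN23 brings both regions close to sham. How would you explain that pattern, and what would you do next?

Between injection and your final number, dihydroethidium must reach the brain, enter cells, be oxidized and stay there as a DNA-bound product. A leaky barrier could increase delivery or admit product oxidized in blood. However, the parent dye is lipophilic and already crosses an intact barrier, and leakage this early after brief global ischemia should be modest. It is unlikely to triple nuclear signal, and delayed hypoperfusion would work against it.

Inside cells, superoxide yields 2-hydroxyethidium, while other oxidants and heme proteins yield ethidium. Both fluoresce red, so the signal reports probe oxidation generally, which limits its chemical interpretation without erasing the group difference.

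Perfusion then removes circulating dye, while the charged products largely remain bound. Residual probe can oxidize under light, but matched handling should mainly add a shared background. Scoring per nucleus also guards against cell loss, which should be small at six hours because CA1 death takes days.

I would read your pattern as increased oxidative activity after reperfusion, greatest in vulnerable CA1 and largely prevented by QN23. Because the probe reports on hours two to six, QN23 could be scavenging radicals then or have limited the earlier injury that sustains their production. Next, I would measure 2-hydroxyethidium, ethidium and unreacted probe by LC-MS in unfixed tissue, which checks both oxidant identity and delivery. Add an independent marker such as F2-isoprostanes, then test CA1 survival at seven days and memory, with temperature controlled throughout.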